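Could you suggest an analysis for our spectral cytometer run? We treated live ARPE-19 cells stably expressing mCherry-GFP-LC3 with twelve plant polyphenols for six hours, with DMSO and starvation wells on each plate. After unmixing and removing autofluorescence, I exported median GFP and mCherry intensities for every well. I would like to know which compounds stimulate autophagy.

Keep the two unmixed signals separate. Acid quenches GFP when the reporter reaches lysosomes, but mCherry is then degraded and can drop nearly as far within six hours. Dividing one by the other would cancel that shared response, however clean your unmixing.

Repeat the plates alongside cells expressing mCherry-GFP without LC3, treated identically. These reveal fluorescence changes unrelated to autophagy.

For each line and colour, calculate F = treated median / same-plate DMSO median, then R = F(LC3 line) / F(control line). Your autolysosome formation score is 1 − R(GFP), and your degradation score is 1 − R(mCherry).

Set thresholds from DMSO variation across at least three independent runs. Pick compounds by formation, then inspect degradation. A positive score there supports complete flux, while GFP loss alone suggests that breakdown is lagging. Confirm your picks by LC3 immunoblotting with and without bafilomycin A1.

Experience differs between labs, so check in your ARPE-19 cells that starvation lowers both signals by six hours and that bafilomycin largely prevents this.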